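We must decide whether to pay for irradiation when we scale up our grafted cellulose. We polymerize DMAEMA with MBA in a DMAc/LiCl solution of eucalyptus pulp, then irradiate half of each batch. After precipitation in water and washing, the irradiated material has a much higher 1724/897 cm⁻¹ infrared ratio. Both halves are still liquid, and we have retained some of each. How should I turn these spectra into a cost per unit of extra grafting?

Hold off on the costing until you know what irradiation is buying. Your spectra include any crosslinked PDMAEMA microgel caught in the cellulose during precipitation. It cannot be washed out, can dominate the ester band, and can make a modest gain look several times larger.

Return to the retained liquids, where these roughly 30 µm particles are still removable. Bring each to five times its volume with DMAc/LiCl, allowing no water in. Pellet the gel at about 1,450 × g for 10 minutes and clarify the supernatant on a 10–16 µm glass filter. Regenerate the filtrate in water. Wash both product and pellet for five days, with water changes at two-day intervals, then dry under vacuum and take spectra. A pellet band at 897 cm⁻¹ warns that cellulose was lost and the comparison may be skewed.

Using the separated products' 1724/897 ratios, calculate percentage gain as 100 × (irradiated ratio/unirradiated ratio − 1). If it exceeds batch variation, divide the added cost by that gain. This prices a relative index rather than grafted mass. Do not rescale the old spectra, because the bias can differ between treatments.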